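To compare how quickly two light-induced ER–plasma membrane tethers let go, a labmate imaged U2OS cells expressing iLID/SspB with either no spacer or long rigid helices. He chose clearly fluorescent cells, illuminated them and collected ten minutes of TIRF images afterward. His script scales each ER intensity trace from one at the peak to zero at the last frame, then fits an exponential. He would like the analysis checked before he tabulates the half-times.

The scaling is the main fault, because it forces every cell to recover completely. Long rigid spacers are expected to make contacts appear sooner, become larger, fade more slowly and leave more behind, despite the identical photoswitch. Setting the last frame to zero erases that remainder and can make a slow decay look faster.

He should retain the prestimulus baseline A₀ and fit A(t) = P + (A_peak − P)exp(−k_off·t), letting P vary. The table needs both ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀). Ten minutes is unlikely to define P, since even spacer-free contacts can take several minutes to halve. He should record under non-activating light until the plateau is stable.

A should be contact area fraction, because TIRF brightness also depends on gap width. He can obtain it from the plasma membrane partner by top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. The ER channel contains structures that resemble contacts. Finally, expression and illumination must match: extra protein enlarges contacts, and brighter activation speeds both formation and recovery.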